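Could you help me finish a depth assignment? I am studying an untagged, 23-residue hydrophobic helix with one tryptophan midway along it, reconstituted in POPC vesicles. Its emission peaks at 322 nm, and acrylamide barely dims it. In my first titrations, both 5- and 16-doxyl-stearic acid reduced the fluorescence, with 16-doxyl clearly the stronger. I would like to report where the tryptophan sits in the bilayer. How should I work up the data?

Use the conventional comparison of the two quenchers, and place the tryptophan in the hydrocarbon core.

That comparison can mislead when a peptide hangs from a lipid tag and responds to 16-doxyl alone. The residue may then be at the surface, probably quenched by 16-doxyl groups bending up to the interface. Your helix enters the membrane through its own hydrophobic residues, and both probes quench it, as expected for a buried tryptophan. Its blue emission and protection from acrylamide agree.

1. Repeat the titrations on matched samples, keeping peptide concentration, lipid concentration and temperature constant. Give both probes the same time to incorporate, and add solvent alone to a control.

2. Excite at 290 nm and record the emission after each addition. Subtract peptide-free vesicle blanks, then correct for dilution and any inner-filter absorption.

3. Fit the linear range of each titration to I₀/I = 1 + Ksv[Q]. Here I₀ and I are the intensities without and with probe, [Q] is probe concentration, and Ksv is the quenching constant. Use concentrations in the membrane where possible, since the probes may partition differently.

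4. Compare the two constants across independent vesicle preparations. If 16-doxyl remains stronger, assign the tryptophan to the inner part of the acyl chains, nearer that probe's nominal position.

5. Report both constants with their uncertainties, together with the emission maximum and acrylamide result you already have.

Describe the position as an approximate average, because both the helix and the labels move. In your figure, draw the tryptophan among the lipid tails, toward the middle of the bilayer.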